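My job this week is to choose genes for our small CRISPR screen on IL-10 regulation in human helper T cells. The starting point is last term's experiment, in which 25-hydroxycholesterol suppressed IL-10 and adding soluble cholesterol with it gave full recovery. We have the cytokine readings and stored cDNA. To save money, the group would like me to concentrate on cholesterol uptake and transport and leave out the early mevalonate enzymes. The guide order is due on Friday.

Dropping those enzymes presumes that IL-10 recovered while their pathway was still off. But cholesterol can undo the oxysterol's repression of SREBP-2 targets, so the intermediates might have returned too.

Before ordering, I need qPCR for HMGCS1, FDFT1, DHCR7 and LDLR from vehicle, each sterol alone and the pair, normalised to a reference gene and then to vehicle within donor. Should the pair leave them suppressed, cholesterol probably acts past the block, and a transport focus is defensible. Should they bounce back, the rescue excludes nothing upstream, and those enzymes stay in my library.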